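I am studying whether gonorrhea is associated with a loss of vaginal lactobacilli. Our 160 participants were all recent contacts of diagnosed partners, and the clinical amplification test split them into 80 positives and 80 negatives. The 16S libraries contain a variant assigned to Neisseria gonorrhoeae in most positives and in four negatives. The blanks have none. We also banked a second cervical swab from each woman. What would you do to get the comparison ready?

A quick comparison could count four infected women as controls. Although the diagnostic detects fewer organisms than sequencing needs, its swab can miss them. With half the cohort infected and 95% sensitivity, about 5% of negatives would be infected, which matches your four.

Extract their banked swabs separately and run replicate gonococcus-specific qPCR, including blanks and women negative by both methods, which should stay negative. Move confirmed cases into the infected group, and report results under both labelings. Let qPCR decide, since the evidence for this approach comes from chlamydia and 16S can confuse Neisseria species.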